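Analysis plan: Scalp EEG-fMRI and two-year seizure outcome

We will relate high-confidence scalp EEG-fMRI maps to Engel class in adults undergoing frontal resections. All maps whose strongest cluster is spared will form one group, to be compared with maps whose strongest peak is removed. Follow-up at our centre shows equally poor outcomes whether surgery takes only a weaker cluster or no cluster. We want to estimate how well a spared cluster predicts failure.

Combining spared-peak maps misleads when removing a weaker cluster often ends well, as happens with intracranial EEG-fMRI. Our maps are high-confidence scalp recordings, for which pooling can work. Since results differ across labs, the deciding check is local follow-up, and ours shows no difference for pooling to hide.

We will show both subgroups' counts, with each patient entered once, so readers can check this. We will then pool them as planned, report the proportion with poor outcomes, and compare them with peak-removed maps by Fisher's exact test on Engel I–II versus III–IV.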